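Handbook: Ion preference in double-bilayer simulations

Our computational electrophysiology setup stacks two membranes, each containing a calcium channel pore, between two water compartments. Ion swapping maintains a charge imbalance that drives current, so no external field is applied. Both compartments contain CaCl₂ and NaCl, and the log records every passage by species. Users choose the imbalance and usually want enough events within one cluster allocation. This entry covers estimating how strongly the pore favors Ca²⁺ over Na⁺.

A crossing ratio belongs to the voltage at which it was collected, however that voltage is generated. Selectivity depends on Ca²⁺ blocking Na⁺, and a simulated pore that is strongly selective at 100 mV can be nearly unselective at 200 mV.

1. Determine the effective voltage, because the imbalance alone does not specify it. Obtain the transmembrane potential from the simulated charge density and multiply by the charge-scaling factor f. This corresponds to V = fELz for a field E and box height Lz. Conductance is Nq/(tV) for N crossings in time t, with unscaled charge q.

2. Calibrate the model, since binding strength governs block. Scale ions and charged side chains, remove overlapping NBFIX corrections, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Tune f against experimental conductance near 100 mV, then validate on unfitted cations or mutants.

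3. Reduce the imbalance until the effective voltage is about 100 mV or less. This step matters most, as overdriving can understate selectivity more than tenfold. Gain events through replicates totaling tens of microseconds, and analyze the inwardly driven pore separately. Compare systems only at matched voltage, and report any high-voltage series separately.

4. Compare Na⁺ conductance and filter occupancy with and without Ca²⁺ at each voltage. This tests the block, which a linear single-salt current–voltage curve cannot do.

5. Report counts and an exact interval. A handful of Na⁺ events leaves roughly threefold uncertainty either way.

6. Cross-check with free-energy barriers that include the incoming third ion, whose omission inflates the Ca²⁺ barrier. Do not expect exp(ΔΔG‡/RT) to predict counts, because it ignores the field and alternative pathways.

The evidence comes from limited applied-field simulations and does not establish the same loss in real channels. Locate your own threshold by running more than one imbalance.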